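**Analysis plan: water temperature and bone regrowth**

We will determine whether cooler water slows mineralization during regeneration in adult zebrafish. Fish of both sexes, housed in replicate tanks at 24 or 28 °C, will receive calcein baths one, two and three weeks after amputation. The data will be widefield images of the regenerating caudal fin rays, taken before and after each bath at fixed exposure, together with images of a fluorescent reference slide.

A quick comparison of summed fluorescence would confuse a larger regenerate with greater dye uptake per unit area. We will therefore report labeled ray length and mean intensity separately.

We also considered whether skin could supply a fluctuating part of the signal. That happens where breeding tubercles occur, as on the lower jaw and male pectoral fins, because their dead caps absorb calcein, fall off and are replaced. Our images cover the caudal rays, away from those tubercle fields. Ordinary widefield outlines are suitable, and no epidermal masking is planned.

An analyst unaware of temperature will trace the same rays in each fish from the amputation plane to the end of the label. Background will be sampled in adjacent tissue between rays. For each image, we will subtract mean background from mean ray intensity and divide by the reference mean. The increase across the bath will estimate uptake.

Each outcome will be modeled against temperature, week and their interaction, with random effects for tank and fish.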